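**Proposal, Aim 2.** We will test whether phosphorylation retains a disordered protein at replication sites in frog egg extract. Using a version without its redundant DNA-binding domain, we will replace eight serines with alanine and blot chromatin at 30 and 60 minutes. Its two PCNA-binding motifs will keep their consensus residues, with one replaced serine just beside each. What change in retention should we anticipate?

**Review.** The design assumes that a wholesale alteration takes away just one property. Where properties rest on shared components, several can go at once, and the one under study looks more essential than it is. Shuffling a trained neural network's connections, for example, erases learning but also upsets local inhibition, probably explaining much of the ensuing collapse.

Your alanines correspond to the shuffle, and PCNA binding to the inhibition. Retention could decline through poorer docking alone, which you would report as a need for phosphorylation.

Whether it will is unknown, but a phosphosite outside a consensus can matter to a partner. In 53BP1, changing a serine five residues upstream of a DYNLL1 anchor impairs binding, probably directly, and compounds a defect in the second motif.

Those dimensions won't transfer to PCNA, so establish its full footprints from structures or peptide mapping. Restrict the principal mutant to serines beyond them, and treat the two neighbours as inside. Examine those separately, one at a time and as a pair, alongside the parent and a motif-disabled control. Measure both chromatin retention and PCNA binding by unphosphorylated fragments, which should reveal any direct damage.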